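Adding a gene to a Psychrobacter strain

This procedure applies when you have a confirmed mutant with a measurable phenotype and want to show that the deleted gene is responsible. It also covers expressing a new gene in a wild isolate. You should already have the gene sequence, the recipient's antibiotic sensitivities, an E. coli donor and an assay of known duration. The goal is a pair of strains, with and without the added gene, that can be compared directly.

1. Check the strain records. A vector known to replicate in this recipient can stay, and chromosomal integration needs no replicating vector.
2. Otherwise, select a mobilizable shuttle with a native Psychrobacter replicon. This choice matters most, because even the broad-host-range pBBR1MCS-2 may not replicate here, and better mating cannot compensate.
3. If necessary, build one by placing a Psychrobacter plasmid's replication gene, promoter and origin in a mobilizable backbone. Choose a module unlike any resident plasmid, since related replicons can displace each other.
4. Transfer it empty into the actual recipient, so that insert effects cannot confuse the outcome. Run plain pBBR1MCS-2 beside it, since outcomes differ by laboratory and it works in at least one strain.
5. Count transconjugants per recipient. Shuttle-only growth implicates replication. When both fail, use a permissive host to check the donors, then review selection, restriction and alternative replicons.
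6. Recover intact plasmid from purified colonies, because resistance alone does not demonstrate a free plasmid.
7. Measure the resistant fraction after assay-length growth without selection, because loss can mask complementation. Clone only once the backbone passes.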